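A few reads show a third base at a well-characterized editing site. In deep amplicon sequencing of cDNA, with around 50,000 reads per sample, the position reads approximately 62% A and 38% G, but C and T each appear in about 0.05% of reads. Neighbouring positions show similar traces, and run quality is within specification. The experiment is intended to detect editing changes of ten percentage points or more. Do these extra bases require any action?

No action is needed. At 50,000 reads, 0.05% is about 25 reads per base, which is ordinary background from reverse transcription, PCR and sequencing. The similar traces at neighbouring positions support that.

Calculate editing as G/(A+G), leaving out C and T, and use the same base quality filter for every sample. Comparable errors will affect the G count, but they are negligible beside a ten-point change.

Sampling error at this depth is only about 0.2 percentage points, provided plenty of cDNA molecules went into the PCR. Variation between biological replicates will set your sensitivity, so go ahead with the comparison, treating each replicate as one observation.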